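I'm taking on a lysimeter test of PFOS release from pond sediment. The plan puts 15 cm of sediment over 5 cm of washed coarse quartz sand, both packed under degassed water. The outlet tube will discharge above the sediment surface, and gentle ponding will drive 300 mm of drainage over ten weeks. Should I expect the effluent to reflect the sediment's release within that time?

There's a support between source and sampler, and supports can gather enough of a dilute substance to distort a measurement. Microscopists meet this when protein adheres to tiny observation wells and masquerades as specific binding.

For sand to store much PFOS, though, it needs air in its pores, because the grains themselves take up little. Once drained, its air-water interfaces can cost some 65 mm of drainage per centimetre, enough to consume this entire run.

My bed starts full of water, and the raised outlet keeps it submerged, so those interfaces never form. At a porosity near 0.4, it holds about 20 mm of water, or five days' flow. I expect released PFOS to start appearing within roughly a week. I'll build the bed as drawn and calculate release from effluent concentration and volume.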